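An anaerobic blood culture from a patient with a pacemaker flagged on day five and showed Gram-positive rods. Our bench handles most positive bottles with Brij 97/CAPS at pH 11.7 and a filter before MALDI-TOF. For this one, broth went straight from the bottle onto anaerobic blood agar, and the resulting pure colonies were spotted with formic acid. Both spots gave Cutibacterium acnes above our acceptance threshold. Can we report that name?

The spotted cells were colonies grown from untreated broth, so they never met the alkaline buffer. The significance of this follows from how a spectrum is produced.

An identification needs enough bacterial protein on the target. In a filtered preparation, the supply is roughly:

Cells on target = cells sampled × fraction retained after treatment × fraction transferred.

Two minutes in Brij 97/CAPS at pH 11.7 is meant to destroy only blood cells. Reportedly, it also lyses C. acnes, despite its thick wall, and often Neisseria meningitidis. Their contents wash through the filter, the middle term collapses, and formic acid has nothing left to extract. Evidence for this is limited and laboratories differ, so anyone using that route should check each target species. That means filtering equal blood-free portions after buffer or saline and dividing the microscopic count retained after buffer by that retained after saline.

For your preparation, the expression reduces to:

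Cells on target = cells picked × fraction transferred.

There is no lysis or filtration term, so a buffer tolerance test would tell you nothing about this result. Finish in the ordinary way.

1. Confirm that the run's calibration and controls passed.
2. Confirm that both spots meet the species threshold and agree, as yours do.
3. Check that the name fits the Gram film and growth conditions. Slow-growing Gram-positive rods from an anaerobic bottle fit well.
4. Keep the plates for their normal incubation period, in case a second organism appears.
5. Report Cutibacterium acnes.

Whether the isolate represents device infection or skin contamination is a separate clinical question. The identification needs no additional work, because colonies from an untreated anaerobic subculture are the appropriate material for this species.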